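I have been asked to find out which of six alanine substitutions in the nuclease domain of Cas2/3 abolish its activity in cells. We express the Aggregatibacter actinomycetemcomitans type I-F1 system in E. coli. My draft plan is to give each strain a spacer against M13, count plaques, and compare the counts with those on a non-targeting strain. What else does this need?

It needs a different readout. This Cascade suppresses M13 plaques without Cas2/3, so even my dead mutants could look active. The non-targeting strain won't reveal that, since it loses binding and degradation together.

I'll transform with target and non-target pUC19 instead, dividing non-target by target colonies per microgram. Cascade partly interferes there too, so I'll run triplicates beside Cascade plus empty vector and Cascade plus wild-type Cas2/3, matching crRNA, host and induction. Once those controls are separated well beyond scatter, I'll credit each substitution only with interference above Cascade alone.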